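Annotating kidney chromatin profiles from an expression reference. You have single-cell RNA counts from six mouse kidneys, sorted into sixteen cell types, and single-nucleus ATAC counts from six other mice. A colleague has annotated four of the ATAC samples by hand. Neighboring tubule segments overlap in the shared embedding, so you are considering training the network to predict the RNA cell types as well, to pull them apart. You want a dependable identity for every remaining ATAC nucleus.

These data come from different cells measured on different features, so a label reaches an ATAC nucleus only if the model places it beside the right RNA cells. An added classifier rewards separation of the RNA cells alone. It usually fails to improve transfer, and in GLUE it tends to lower accuracy even for types present in both assays. It may pull the space toward distinctions that chromatin does not follow, although that explanation is untested.

1. Integrate without labels. This is the main remedy. Use GLUE or bindSC with peaks and prior peak–gene links, and keep the counts unbinarized. Consider Bridge or paired GLUE if you have good paired kidney data, but expect little advantage at around a thousand ATAC features per cell or fewer.
2. Freeze the embedding. Give each nucleus the most common label among its 30 nearest RNA cells.
3. If you still want the classifier, train with loss = original loss + λ × RNA cross-entropy. Include λ = 0, and use the same seeds and neighbor vote throughout. With GLUE, expect zero to win. The effect depends on the method, and scDML can benefit considerably.
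4. Score the hand-annotated nuclei by balanced accuracy, the mean of the recalls of the shared types. Choose λ on two mice and evaluate it on the other two. Keep supervision only if the gain exceeds the variation between runs. Tighter RNA clusters do not count as evidence. Where no ATAC annotations exist, keep the method's default.
5. If accuracy stays poor, rerun the annotated samples without types found in only one assay, and then with type proportions matched as well. These are diagnostics, since both need ATAC labels.
6. For each troublesome segment, correlate mean RNA expression with ATAC gene activity across 2,000 variable genes. Types with weak agreement tend to have lower recall.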